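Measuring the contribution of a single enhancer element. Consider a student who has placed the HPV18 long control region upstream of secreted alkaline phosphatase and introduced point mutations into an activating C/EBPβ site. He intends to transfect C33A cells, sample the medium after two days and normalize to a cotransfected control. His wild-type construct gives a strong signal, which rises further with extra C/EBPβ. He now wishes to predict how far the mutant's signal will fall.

It will probably barely fall, although the same mutation can reduce activity about fourfold in HeLa or keratinocytes. C33A is deficient in the chromatin-remodeling ATPases BRM and BRG1, which may leave the site unable to contribute. Stimulation by extra C/EBPβ can be indirect and does not show otherwise. Before estimating an effect, test both constructs in HeLa and the intended host, with a known activating-site mutant as a control. Quantify the site's contribution where that control drops. Laboratories have not all seen this pattern, so verify it in your own cultures.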